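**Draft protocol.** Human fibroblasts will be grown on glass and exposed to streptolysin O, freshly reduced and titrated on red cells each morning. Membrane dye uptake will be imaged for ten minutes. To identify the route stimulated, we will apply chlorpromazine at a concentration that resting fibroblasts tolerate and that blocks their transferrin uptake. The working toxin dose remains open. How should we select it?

**Comments.** Oxidation of the toxin is the familiar worry, but daily reduction and titration take care of it.

Notice instead that the inhibitor enters the very structure that the stimulus attacks. When two agents burden one structure, neither one's safe limit need hold for the mixture. Here, extra membrane injury might admit dye or provoke repair-associated uptake, making a drug-sensitive route look insensitive.

In glia, chlorpromazine blocks pneumolysin-induced endocytosis when toxin is low, but adds cytotoxicity and loses its block when toxin is higher. For streptolysin O in fibroblasts this is only a suspicion, so select the dose with the inhibitor present:

1. Prepare a toxin series extending well below the fibroblasts' own sublytic limit. Hemolytic units transfer poorly between cell types.
2. At every dose, run vehicle, inhibitor, toxin and both together.
3. Measure the propidium iodide-positive fraction in all groups during the imaging window.
4. Keep doses that stimulate uptake with less than about 5% permeabilization and no extra damage from the inhibitor.
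5. Wherever inhibition fails and damage rises, retest with less toxin, comparing at matched cytotoxicity. If no dose qualifies, change inhibitors.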